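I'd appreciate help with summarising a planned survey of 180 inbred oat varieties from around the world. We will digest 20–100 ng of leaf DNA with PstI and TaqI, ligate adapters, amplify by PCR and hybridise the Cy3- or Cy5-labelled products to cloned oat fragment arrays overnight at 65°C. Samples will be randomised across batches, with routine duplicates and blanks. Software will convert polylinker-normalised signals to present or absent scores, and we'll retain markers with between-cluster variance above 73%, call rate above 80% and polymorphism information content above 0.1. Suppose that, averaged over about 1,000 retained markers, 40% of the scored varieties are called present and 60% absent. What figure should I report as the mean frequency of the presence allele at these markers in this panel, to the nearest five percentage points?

Report a mean presence allele frequency of about 40%.

These markers are dominant, so a present call cannot distinguish one copy of the allele from two. Inbred oat varieties are almost entirely homozygous, however, so the proportion of varieties scored present estimates the allele frequency directly. No Hardy–Weinberg square-root correction is needed.

Could failed amplification or misclassified signals move that figure? The mean would have to be off by 2.5 percentage points to round differently. Errors running equally in both directions largely cancel, so even a 2% error rate would shift it by only about 0.4 points. Errors running entirely one way would have to affect roughly 4–6% of the truly absent or truly present genotypes across the whole marker set. That is unlikely once you have kept only markers with well-separated signal clusters, and your duplicates and blanks would expose most failures on that scale.

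You could write: "Across approximately 1,000 retained polymorphic markers in 180 oat varieties, the mean frequency of the presence allele was about 0.40."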